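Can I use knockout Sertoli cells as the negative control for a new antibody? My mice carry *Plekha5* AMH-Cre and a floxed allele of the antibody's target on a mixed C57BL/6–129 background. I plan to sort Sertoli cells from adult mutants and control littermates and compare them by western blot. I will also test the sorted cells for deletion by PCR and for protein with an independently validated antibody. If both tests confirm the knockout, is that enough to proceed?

Yes. This driver causes trouble when a fetal stage is assumed to precede Cre activity. On your background, ROSA26-YFP labels essentially all Sertoli cells by embryonic day 12.5, while protein from floxed *Nr5a1* disappears only by day 13.5. Timing differs between labs, so anyone needing a fetal baseline should check reporter labeling in their own colony.

You need only adult cells lacking the protein, and you are confirming that directly. Fetal onset never enters your conclusion. Run the blot as planned, and look for a band present in controls and absent from mutants.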